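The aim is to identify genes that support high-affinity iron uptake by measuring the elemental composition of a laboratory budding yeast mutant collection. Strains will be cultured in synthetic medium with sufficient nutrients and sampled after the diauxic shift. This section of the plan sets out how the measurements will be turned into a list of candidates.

Most investigators would begin by selecting the strains with the least iron. In this setup, however, uptake mutants can show no significant change in iron, copper, cobalt, manganese or zinc, yet contain substantially more molybdenum. Our rule will accept high Mo, low Fe or low Cu. Its yield relative to other discovery methods remains untested.

1. Grow quadruplicate cultures with 0.52 μM added Mo.
2. Wash the harvested cells four times each with 1 μM EDTA (pH about 8) and deionized water.
3. Quantify all three elements by ICP-MS, adjust for biomass and plate, and call departures from the collection median at a 5% false discovery rate.
4. Assess candidates for iron-chelator sensitivity, iron-regulon activation and rescue by iron or copper. Score respiration on glycerol with and without each supplement, and judge the results as a set.

An ordinary Mo value will not exclude an uptake defect. Known mitochondrial or vacuolar ATPase mutants can accumulate Mo anyway, so they will receive direct uptake assays. All other strains meeting any one criterion will enter confirmation.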